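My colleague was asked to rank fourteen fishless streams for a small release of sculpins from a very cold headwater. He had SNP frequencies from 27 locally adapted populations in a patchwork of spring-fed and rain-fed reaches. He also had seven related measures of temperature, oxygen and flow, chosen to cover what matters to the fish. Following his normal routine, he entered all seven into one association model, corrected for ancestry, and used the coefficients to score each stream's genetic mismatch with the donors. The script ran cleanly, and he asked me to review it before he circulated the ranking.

Refit the associations with one latent factor mixed model for each variable, then combine the coefficients in a single matrix. That is my main request. Twenty-seven populations give a joint model little basis for separating temperature from oxygen or flow, so it can assign large, opposing effects by chance. Streams with unusual combinations of conditions may then be penalized for what is mostly estimation error. No warning appears, yet in patchy habitat the ranking can be worse than one that ignores genetics. Separate models do double-count shared effects, but this is probably the lesser problem when the real drivers are on the list.

For the rerun, he should standardize the seven variables as X and reuse that scaling for the fourteen streams. The frequency matrix Y should retain all L SNPs that pass quality and frequency filters, since picking outliers offers no dependable gain. After choosing K from a genetic principal component analysis, he can build the matrix with LEA:

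`B <- sapply(1:7, function(k) lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)`

For each stream, let d be its scaled environmental difference from the headwater. Its geometric genomic offset is dᵀBᵀBd/L, or `mean((B %*% d)^2)`, and smaller values predict better establishment. He should use the whole matrix at once, because totaling seven individual offsets would drop the off-diagonal terms.

I would also like two comparison rankings in the report. One should use squared Euclidean distance. The other should use a joint fit to environmental principal components covering roughly 95% of variance, with the streams projected onto them. Keeping every component would just recreate his first analysis. He should repeat all three with each population left out and flag streams whose positions shift, since the case for separate fits still rests on simulated data. Finally, the report should explain that an offset is not a probability of success.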